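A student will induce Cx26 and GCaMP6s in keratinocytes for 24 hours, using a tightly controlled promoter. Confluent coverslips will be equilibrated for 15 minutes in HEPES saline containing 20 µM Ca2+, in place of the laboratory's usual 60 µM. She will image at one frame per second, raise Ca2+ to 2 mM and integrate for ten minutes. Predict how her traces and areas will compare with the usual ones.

Cell death from leaky channels is an unlikely problem, because expression is controlled and brief. More important is that she is changing the condition of the cells whose response forms her signal. A treatment that opens a route into a cell can also weaken the processes that magnify whatever enters, so gating alone cannot predict the output.

Here deprivation opens hemichannels but may drain the stores thought to supply the delayed wave, although this explanation is untested. She should expect the spike within 20 seconds, little or no wave at 2–3 minutes, and a much smaller area, easily misread as reduced channel activity.

Because the area depends largely on the wave, preserving it takes priority over opening more channels. She should return to 60 µM for 15 minutes at room temperature and confirm both phases in unblocked controls. The threshold may differ between lines, so any lower concentration should first be tested with and without 100 µM flufenamic acid.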